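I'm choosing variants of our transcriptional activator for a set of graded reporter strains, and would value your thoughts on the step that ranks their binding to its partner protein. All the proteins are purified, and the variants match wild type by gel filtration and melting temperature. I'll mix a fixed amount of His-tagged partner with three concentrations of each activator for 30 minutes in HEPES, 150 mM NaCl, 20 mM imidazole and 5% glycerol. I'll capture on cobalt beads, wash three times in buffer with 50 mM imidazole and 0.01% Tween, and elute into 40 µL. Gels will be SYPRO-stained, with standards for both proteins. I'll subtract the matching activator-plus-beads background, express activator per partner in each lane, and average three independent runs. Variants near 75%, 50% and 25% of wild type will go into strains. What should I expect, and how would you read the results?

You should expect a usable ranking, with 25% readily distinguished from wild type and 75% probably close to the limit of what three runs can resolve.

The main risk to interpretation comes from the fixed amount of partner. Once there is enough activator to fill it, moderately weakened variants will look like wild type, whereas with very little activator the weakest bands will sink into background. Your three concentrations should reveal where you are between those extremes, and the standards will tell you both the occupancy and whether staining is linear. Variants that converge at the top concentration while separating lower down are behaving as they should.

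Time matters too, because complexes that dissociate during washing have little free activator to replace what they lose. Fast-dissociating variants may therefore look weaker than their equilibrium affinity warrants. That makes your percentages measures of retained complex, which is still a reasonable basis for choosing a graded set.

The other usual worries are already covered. Your blanks handle sticking, and the folding data argue against damaged protein. The division by recovered partner deserves its own look, however. Could the thing you are comparing also change the denominator? Washing cobalt with 50 mM imidazole may remove some tagged partner, and the ratio corrects for that only if free and complexed partner are lost equally. Binding might alter the tag's exposure or bring several tags together. I can't tell whether it does here, but if complexes hold on better, wild type gets the largest denominator. A variant recovering a quarter as much activator and half as much partner would then score 50%.

Add a partner-only lane to each run, and plot recovered partner against activator dose for every variant. Rank by background-subtracted activator at your fixed partner input, relative to wild type at the same subsaturating dose. Use the per-lane ratio only if partner recovery matches that control apart from scatter. Treat the percentages as approximate, and let the strains establish the spacing.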